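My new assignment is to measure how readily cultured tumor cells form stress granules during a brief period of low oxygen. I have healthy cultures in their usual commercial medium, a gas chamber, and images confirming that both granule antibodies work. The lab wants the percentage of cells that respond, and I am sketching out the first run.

Ordinarily I would gas the plates in their growth medium, but many media contain sodium pyruvate, which can keep hypoxic granules from appearing. I could end up calling responsive cells negative.

Instead, I will rinse all the plates, including normoxic controls, into pyruvate-free DMEM an hour ahead. The hypoxic set will get one to two hours below 1% oxygen, followed by immediate fixation. Support for this is limited to a little glioblastoma work, so I will also return 1 mM pyruvate to some wells and see whether it matters here.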